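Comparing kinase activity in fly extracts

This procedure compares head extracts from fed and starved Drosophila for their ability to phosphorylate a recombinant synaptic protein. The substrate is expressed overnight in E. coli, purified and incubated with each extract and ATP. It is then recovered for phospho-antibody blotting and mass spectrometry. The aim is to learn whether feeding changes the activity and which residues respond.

The final signal accumulates in two places, the expression culture and the assay tube. Bacterial kinases can leave detectable phosphate on serine, threonine and tyrosine of eukaryotic proteins that have no kinase domain. Little is known about how many proteins are affected, so test yours.

1. Reserve one substrate batch, since purification conditions may alter the background.
2. Blot and map it untreated, searching all three residues. This is the essential baseline, without which bacterial phosphate gets credited to the flies. If it is negative, standard controls are enough.
3. Recheck after any phosphatase treatment, because removal can be incomplete. Remove or inhibit the enzyme so that it cannot undo the assay.
4. Include no-extract, no-substrate and inactivated-extract tubes to distinguish activity from signal the ingredients bring.
5. Prefer gamma-labelled radioactive ATP, which reveals only fresh incorporation.
6. For antibodies, normalise unsaturated signals to substrate amount and deduct the no-extract value. Demand a repeatable, ATP-dependent rise, as raw intensity includes old phosphate.
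7. Map incubated and untreated substrate together, because only added or increased sites reflect extract activity.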